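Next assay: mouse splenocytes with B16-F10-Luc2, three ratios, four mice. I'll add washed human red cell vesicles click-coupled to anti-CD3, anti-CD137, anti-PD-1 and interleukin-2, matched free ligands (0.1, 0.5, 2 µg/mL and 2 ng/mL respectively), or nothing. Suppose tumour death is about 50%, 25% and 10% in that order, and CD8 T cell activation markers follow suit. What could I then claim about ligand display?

Your vesicle arm differs from the free ligands in carrying human membrane, haemoglobin and linker as well as in presentation, so the carrier's own activity does not cancel. To explain the gap, it would have to supply about 25 percentage points of killing and the extra CD8 activation. That is unlikely. Red cell vesicles have no cytotoxic machinery and essentially no HLA, and unprimed mouse T cells should respond little to their proteins in a short culture. Clustered antibody Fc regions could stimulate myeloid or NK cells, but this is a much weaker route to CD8 activation than clustered anti-CD3. The free antibodies also have access to Fc receptors on splenocytes.

If you read death by luciferase, haemoglobin could absorb light in the vesicle wells alone. Going from 75% to 50% survival would require losing a third of the light. Assuming a few hundred antibodies per small vesicle, your dose implies roughly tens of micrograms of haemoglobin per millilitre, which would absorb around a percent or less at those wavelengths. Absorption also could not raise activation markers.

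Finally, matching by mass does not guarantee matching activity. Coupling generally inactivates some ligand, however, which would work against the vesicles. Provided the match refers to measured ligand on the washed product, a dosing error large enough to create this advantage is unlikely.

You could reasonably claim that displaying this ligand combination on vesicles increases CD8 activation and splenocyte-mediated tumour killing over the same doses in solution. Death doubles from 25% to 50%, or rises from 15 to 40 points above the untreated baseline. Receptor clustering is the likeliest explanation. Vesicles bearing isotype antibody, added alongside free ligands, would make the attribution firmer, and I would expect them to resemble the free arm. The result would not establish which ligand matters, whether the ligands must share a vesicle, or whether killing is tumour-antigen specific.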